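ParB snaps shut around bacterial DNA like a clamp, and a cross-linker can catch it closed. I read today that normal Bacillus cells give almost none of this signal despite plentiful ParB on the chromosome, probably because the clamp reopens so quickly. Mutants that stay shut give strong signals even off DNA.

My other reading concerned yeast. New histones carry an acetyl mark, yet the mark need not rise where they are being packed onto repaired DNA. Enzymes probably wipe it off too soon, since inhibiting them uncovers a brief peak. Both measurements seem to confuse how often something happens with how long its trace survives.

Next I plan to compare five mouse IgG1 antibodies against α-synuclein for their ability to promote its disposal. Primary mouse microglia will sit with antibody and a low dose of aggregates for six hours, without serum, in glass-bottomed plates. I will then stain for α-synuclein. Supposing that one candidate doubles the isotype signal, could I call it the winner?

My trace is the stainable protein, and lysosomes erase it, much as reopening or deacetylation erases the others. A doubled signal could be my version of the stuck clamp. I might be rewarding an antibody for leaving its cargo undigested.

With tau in these cells, that reversal is a known risk. IgG1 that engages Fcγ receptors can bring staining down to about half of control, while preventing engagement gives about double, probably because entry continues with little clearance. For α-synuclein it is only a suspicion, so brightness alone would settle nothing.

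I will establish the direction by adding anti-CD16/CD32 to parallel wells 1.5 hours beforehand, titrating up to 3 µg/ml. If dim wells rebound, and pHrodo-labelled antibody shows acidic delivery beyond that seen without aggregates, I will rank by 1 − candidate/isotype across doses and three preparations. Before crediting the bright candidate with better uptake, I will require greater loss of α-synuclein from its medium.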